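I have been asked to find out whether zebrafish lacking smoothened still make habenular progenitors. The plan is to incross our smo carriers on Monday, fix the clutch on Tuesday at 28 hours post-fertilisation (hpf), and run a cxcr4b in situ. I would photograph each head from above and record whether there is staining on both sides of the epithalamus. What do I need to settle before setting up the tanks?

The fixation time has to move. At 28 hpf, cxcr4b marks two patches beside the midline even in smo mutants, so I could call an affected embryo normal. Those cells are probably pineal projection neurons. Even wild types have at most a few recognisably habenular cells then, on the left. Later, smo loss leaves nearly every embryo without habenular cxcr4b.

I will fix mutants and stage-matched siblings at 36 hpf and score the lateral habenular domains separately from the pineal. I will raise the remainder to 48 hpf and confirm with the neuronal marker brn3a.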